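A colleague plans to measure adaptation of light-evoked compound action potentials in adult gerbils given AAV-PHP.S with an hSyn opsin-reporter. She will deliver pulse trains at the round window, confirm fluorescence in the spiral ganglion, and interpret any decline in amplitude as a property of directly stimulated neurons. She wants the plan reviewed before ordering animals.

These potentials sum nerve spikes, whether light triggers them directly or through hair cells. In adult gerbils, AAV-PHP.S-hSyn labels inner hair cells too, with one construct at least, so synaptic adaptation might contribute. Ganglion fluorescence cannot exclude that.

She should stain for reporter, calretinin and parvalbumin, then count total and labelled inner hair cells in about three treated ears and one from an untreated animal. I would approve her interpretation given labelled neurons and an intact, unlabelled row. If the row is labelled, she should report both cell types and add kanamycin-deafened controls.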